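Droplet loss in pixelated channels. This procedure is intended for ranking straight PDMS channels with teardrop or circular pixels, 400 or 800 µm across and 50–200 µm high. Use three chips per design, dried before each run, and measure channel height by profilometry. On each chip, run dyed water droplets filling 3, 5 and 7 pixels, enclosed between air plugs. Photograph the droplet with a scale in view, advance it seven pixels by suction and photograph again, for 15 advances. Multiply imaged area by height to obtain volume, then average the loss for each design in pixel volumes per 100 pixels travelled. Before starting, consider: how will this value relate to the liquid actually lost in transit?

Multiplying area by height works best in rigid, impermeable channels of uniform depth, so it is worth asking how well PDMS qualifies. It is elastic, but at a few kilopascals a thick roof should move by only about a micrometre, and it recovers when suction stops. Photograph at rest and that error largely disappears. Curved menisci add a small volume offset, which mostly cancels between successive images of the same droplet. Just exclude detached residue from the outline.

PDMS also takes up water, and your droplet keeps meeting freshly dried wall. Rough solubility and diffusion values give a water layer about 0.1 µm thick absorbed per wall during a 20-second stop. Over 15 stops, that amounts to roughly 0.3 pixel volumes for a five-pixel droplet in a 50 µm channel, and about 0.1 at 200 µm. For comparison, leaving 1% of a pixel behind at each step costs one pixel volume per 100 travelled. Uptake is real loss, so your measurement correctly counts it, but it could influence a close ranking if you attributed everything to wall residue. Saturating the air plugs takes a negligible amount.

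Droplet length could affect loss too, through contact area or speed. However, deposition occurs mainly at the single trailing meniscus, and every design gets the same three lengths. Length would have to affect the designs very differently to upset the ranking, and your data will show whether it does.

I would expect your value to be a good estimate of the liquid actually lost over the 105-pixel journey, and suitable for ranking the designs. Keep the timing constant, and treat differences of a few tenths of a pixel volume cautiously as evidence about pixel shape, since they may include uptake. Report nanolitres as well, because pixel volumes differ by up to about sixteenfold across your sizes.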